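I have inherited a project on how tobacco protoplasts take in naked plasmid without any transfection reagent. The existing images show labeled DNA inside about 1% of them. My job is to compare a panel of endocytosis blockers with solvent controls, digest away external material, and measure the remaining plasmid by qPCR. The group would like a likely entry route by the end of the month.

I must first measure how many protoplasts each blocker makes permeable, using an impermeant dye alongside labeled plasmid. With so few doing genuine uptake, DNA seeping into the rest could overwhelm any decrease, even after digestion. I will multiply the newly permeable fraction by those cells' DNA brightness relative to genuine positives, then divide by 0.01. A usable dose keeps that number well below the fractional drop I seek. This reasoning rests on limited mouse cell evidence, so I will check damage microscopically. A large qPCR increase would leave the pathway untested.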